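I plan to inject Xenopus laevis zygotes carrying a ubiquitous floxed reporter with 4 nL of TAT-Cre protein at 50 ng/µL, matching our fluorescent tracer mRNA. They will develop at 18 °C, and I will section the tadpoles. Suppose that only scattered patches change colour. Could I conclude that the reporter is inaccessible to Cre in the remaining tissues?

Best answer: Your enzyme is matched by weight to something that works through continued synthesis. Equal weights needn't give comparable activity, because an RNA keeps generating protein while a protein injection is only divided and degraded. When the supply is marginal, some lineages react and others miss out, even if all are equally susceptible.

You would be giving 200 pg. In the much smaller zebrafish egg, 100 pg does nothing visible and 500 pg gives mostly mosaics, probably for this reason. I would therefore suspect underdosing in your frogs, and you could end up describing resistant tissues that merely received too little enzyme.

Zebrafish need about 1 ng of TAT-Cre for two thirds of carriers to be healthy and fully converted. I can't derive a frog dose from that, but I would compare 1, 2, 5 and 10 ng at constant volume, beside mock-injected siblings, and extend upwards if health allows. Score loss of the old colour as well as gain of the new. If enzyme is limiting, the unconverted patches should shrink as the dose rises. Pursue inaccessibility only if the same tissues stay unconverted while their neighbours switch completely.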